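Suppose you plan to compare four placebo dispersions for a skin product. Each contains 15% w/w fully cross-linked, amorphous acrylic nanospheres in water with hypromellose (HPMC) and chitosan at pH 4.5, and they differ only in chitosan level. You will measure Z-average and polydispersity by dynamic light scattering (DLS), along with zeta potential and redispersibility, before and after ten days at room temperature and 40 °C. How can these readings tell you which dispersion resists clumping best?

Start from the signal. Particles diffuse, their scattered light fluctuates, and DLS converts the rate of fluctuation into a diffusion coefficient, D. The diameter follows as d = kT/(3πηD), where k is Boltzmann's constant, T is absolute temperature and η is the liquid's viscosity. Widespread clumping slows diffusion, so the reported size rises.

That signal mainly describes the prevailing particles. This is why concentrated, milled azelaic acid in HPMC and chitosan can give acceptable readings while growing micron-sized needles, and why crystalline drug candidates need microscopy before they are ranked.

Needles, however, require a substance that can crystallise. These spheres are an amorphous, cross-linked network, and there is no drug. Nothing can dissolve and return as a crystal, so the question reduces to aggregation, which DLS is suited to screen.

Dilute all samples identically and measure them at one temperature. For each storage condition, calculate drift as 100 × (final Z-average − initial Z-average)/initial Z-average. Use polydispersity and zeta potential as supporting evidence, and choose the dispersion that drifts least and redisperses readily.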